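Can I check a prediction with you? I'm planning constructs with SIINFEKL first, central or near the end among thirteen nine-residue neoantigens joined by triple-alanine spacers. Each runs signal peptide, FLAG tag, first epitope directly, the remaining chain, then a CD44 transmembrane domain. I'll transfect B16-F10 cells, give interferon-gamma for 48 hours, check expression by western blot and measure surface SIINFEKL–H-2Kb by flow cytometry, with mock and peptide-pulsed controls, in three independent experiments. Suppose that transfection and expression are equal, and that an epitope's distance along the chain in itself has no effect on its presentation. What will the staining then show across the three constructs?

The antibody detects precisely trimmed SIINFEKL bound to H-2Kb, so staining reflects processing as well as expression. Without processing, cells would stain like mock despite a normal western blot. Peptide pulsing bypasses this step and cannot show that it is equally efficient across constructs.

Moving the epitope also changes its neighbours. Central and late SIINFEKL follow AAA, whereas first-position SIINFEKL directly follows FLAG, DYKDDDDK. The proteasome generally makes the C-terminus, which has the same spacer throughout, but often leaves an N-terminal extension for aminopeptidases to remove. Alanines are trimmed readily, while a run of aspartates is trimmed poorly and can also hinder TAP transport. Signal peptide cleavage does not help, because it leaves FLAG attached.

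Cleavage at FLAG's final lysine could rescue some peptide, and saturation of presentation could compress the difference. Neither is likely to make the flanks fully equivalent, although the size of the deficit needs measuring.

The likeliest result is similar staining for the central and late constructs, with lower staining when SIINFEKL is first. This would resemble a position effect but arise from the FLAG junction. Inserting AAA between FLAG and the first epitope should narrow the gap, and giving SIINFEKL identical longer flanks at all three sites would make the comparison fair.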